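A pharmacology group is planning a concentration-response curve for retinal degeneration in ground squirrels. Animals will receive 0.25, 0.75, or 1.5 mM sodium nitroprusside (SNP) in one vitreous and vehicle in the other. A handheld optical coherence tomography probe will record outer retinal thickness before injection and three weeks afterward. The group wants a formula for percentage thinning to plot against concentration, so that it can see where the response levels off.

At concentration d, let the SNP eye lose a fraction t(d) and its partner lose c(d). With equal initial thicknesses, comparing their final readings gives:

A(d) = 1 − [1 − t(d)]/[1 − c(d)].

Plotting A assumes that c stays at zero. Yet damaging SNP doses can injure the partner eye, so c may grow just where t does. Hypothetically, losing half on one side and a quarter on the other gives an apparent loss of one third. Equal losses give zero. The curve could therefore flatten or fall while the injury worsens.

To separate the two unknowns, give each eye its own denominator:

Loss = 1 − week-three thickness/preinjection thickness.

This still includes changes caused by time and injection. Estimate those by randomizing additional squirrels to vehicle on both sides, averaging within each animal, and calling the group's mean loss v.

Plot mean t(d) − v as the drug response and mean c(d) − v as the opposite-eye response. Subtracting c instead of v would discard real damage. Little is known about how c varies with dose, so measure it at every concentration.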